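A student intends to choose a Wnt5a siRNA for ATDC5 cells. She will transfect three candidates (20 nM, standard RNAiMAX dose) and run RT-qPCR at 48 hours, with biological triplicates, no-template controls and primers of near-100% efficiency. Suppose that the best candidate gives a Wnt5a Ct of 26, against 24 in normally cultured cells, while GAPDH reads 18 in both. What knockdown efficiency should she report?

The comparison is with normally cultured cells, which received neither lipid nor a non-targeting siRNA. The measured change therefore includes any effect of transfection itself on Wnt5a, and the question is whether that could be large enough to alter her decision.

The ΔCt is 26 − 18 = 8 in transfected cells and 24 − 18 = 6 in untreated cells. This gives a ΔΔCt of 2, so with near-perfect primer efficiency, one quarter of the Wnt5a mRNA remains.

RNAiMAX at its standard dose with 20 nM siRNA is a mild treatment. It may shift a transcript modestly, but is unlikely to cause a fourfold fall, and the unchanged GAPDH Ct gives no hint of gross disturbance. As a rough illustration, if transfection alone lowered or raised Wnt5a by 20%, the sequence-specific knockdown would be about 69% or 79%, respectively. Either would be a useful knockdown. All three candidates also share the same lipid and siRNA dose, so a general transfection effect would not change which ranks best.

She should report approximately 75% knockdown of Wnt5a mRNA at 48 hours, normalised to GAPDH and relative to untransfected cells, together with the variation among her triplicates. That is a sound basis for choosing this siRNA for her functional experiments, where a non-targeting siRNA would be the usual comparator.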